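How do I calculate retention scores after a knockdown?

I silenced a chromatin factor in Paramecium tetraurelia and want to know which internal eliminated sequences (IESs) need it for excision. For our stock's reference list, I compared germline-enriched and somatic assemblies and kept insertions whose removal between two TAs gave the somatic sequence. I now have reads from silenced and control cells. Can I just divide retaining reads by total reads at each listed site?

Your list admits only insertions explained by one deletion. Two IESs separated by a few retained bases align as one insertion, and cutting between its outermost TAs also removes the spacer and a retained TA. Both elements generally fail your filter and would never receive a score.

Repair the list first. Retrieve the rejected insertions, and find somatic positions where germline read alignments end in excess without a listed IES, reassembling locally if needed. At each junction, look for two nearby somatic TAs, even one base apart. Search inside the germline segment for those TAs with the same spacer. Record two IESs if both parts are TA-bounded, each reaches about 26 bp counting one TA, and removing both restores the somatic sequence exactly. Confirm with reads spanning the spacer and outer junctions, and flag ambiguous splits. This procedure has not been benchmarked, so amplify and sequence some sites from independent DNA.

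Then calculate retaining reads divided by retaining plus excised reads for each IES, scoring pair members separately, and compare with your control.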